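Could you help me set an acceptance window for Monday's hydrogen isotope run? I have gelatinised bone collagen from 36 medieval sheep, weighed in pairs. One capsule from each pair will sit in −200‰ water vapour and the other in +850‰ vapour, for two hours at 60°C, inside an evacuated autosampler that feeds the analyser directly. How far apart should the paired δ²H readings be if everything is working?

Plan on about 60–65‰, with roughly 50–105‰ plausible. Under your online conditions, only about 6% of collagen hydrogen exchanges, and 0.06 × 1050‰ is 63‰.

The familiar 17–25% comes mostly from offline work, where re-adsorbed moisture may inflate it. Even halved, it would have you rejecting good pairs.

Results differ between laboratories, so check this window on your first sheep. Divide each pair's difference by 1050‰ to get its fraction, taking the fractionation factor as 1. If your standards behave, accept 5–6% without hunting for leaks or equilibrating longer.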